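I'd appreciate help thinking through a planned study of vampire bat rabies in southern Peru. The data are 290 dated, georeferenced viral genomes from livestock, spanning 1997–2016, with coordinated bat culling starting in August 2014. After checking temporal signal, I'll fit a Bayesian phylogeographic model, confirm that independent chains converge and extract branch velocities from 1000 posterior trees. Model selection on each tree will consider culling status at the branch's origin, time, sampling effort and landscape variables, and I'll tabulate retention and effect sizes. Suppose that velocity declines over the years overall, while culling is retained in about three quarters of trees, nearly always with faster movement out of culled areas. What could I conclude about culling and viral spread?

Each branch velocity is an inferred distance divided by an inferred duration. Your 1000 trees are alternative reconstructions of the same data, so retention measures how well an association survives phylogenetic uncertainty.

Because culling began late, you might suspect that it merely stands in for time. However, time is already among your predictors, and the background slowdown would make late branches slower, the opposite of your result.

You could therefore conclude, with moderate support, that culling was associated with faster viral spread. Report the effect size and interval alongside the retention. The pattern is consistent with disturbed bats dispersing and carrying rabies onward, although it does not demonstrate that mechanism.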